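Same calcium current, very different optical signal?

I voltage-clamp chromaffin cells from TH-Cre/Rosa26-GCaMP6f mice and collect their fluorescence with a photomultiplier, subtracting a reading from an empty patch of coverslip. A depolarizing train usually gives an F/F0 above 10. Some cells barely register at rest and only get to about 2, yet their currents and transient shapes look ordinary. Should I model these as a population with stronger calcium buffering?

Your baseline contains cellular autofluorescence (A) as well as resting GCaMP light (G), and an empty-field reading removes neither. An R-fold change should therefore appear as 1 + (R − 1) × G/(G + A), which collapses when indicator is scarce. TH-Cre expression can be patchy even with Rosa26, so given your normal kinetics, suspect that before buffering. Graph ratio against baseline at fixed gain, and analyze dim cells separately. This explanation is unconfirmed, so check GFP staining and reporter-negative cells. Sox10-Cre may label your next batch more consistently.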